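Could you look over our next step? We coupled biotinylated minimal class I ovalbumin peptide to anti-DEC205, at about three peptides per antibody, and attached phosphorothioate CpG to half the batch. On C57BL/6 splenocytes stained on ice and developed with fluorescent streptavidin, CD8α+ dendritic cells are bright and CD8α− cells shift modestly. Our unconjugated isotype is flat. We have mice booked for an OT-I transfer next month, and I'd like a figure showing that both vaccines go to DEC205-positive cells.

Most people would show the bright CD8α+ peak beside the flat isotype, but that comparison overstates selectivity. Your isotype has no cargo, and indeed no biotin to detect. This minimal epitope can bind dendritic cells itself, even on ice, which could explain the CD8α− shift and part of the CD8α+ signal. CpG can bind independently too. I would proceed as follows.

1. Prepare isotypes with about three peptides each, with and without matching CpG. Compare them with both vaccines and cargo-free anti-DEC205 on both subsets, using a detection reagent that sees all of them.

2. Run dilution curves spanning 0.3–120 nM. Saturation may move from around 10 to around 90 nM after coupling, so try 30 nM for the conjugates and confirm that it is subsaturating.

3. Put your main effort into blocking. Preincubate cells for 15 minutes with 100 µg/ml unlabelled anti-DEC205, 15 µM free peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide, singly and together, as the routes can mask each other. Use streptavidin detection here, with unbiotinylated competitor peptide, so that the blockers stay invisible.

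4. Plot (unblocked − blocked)/(unblocked − background) for each subset, using median fluorescence. The values need not sum to one. Peptide binding should show up as partial receptor blockade, with free peptide nearly clearing the isotype-peptide conjugate and only dimming the targeted one.

5. If you see that, move to anti-DEC205 genetically fused to whole ovalbumin, or couple a longer peptide if time is short. Verify that unlabelled antibody now eliminates staining and that the matched isotype sits near background. Check again after attaching CpG, which can restore off-target binding.

6. Add matched isotype groups to the mouse experiment, and measure both uptake and OT-I priming. With minimal peptide plus CpG, the isotype may even prime better, whereas a targeted fusion with CpG may prime better without greater uptake.

The binding evidence rests on few repeats, so rely on your own measurements for the size of each shift.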